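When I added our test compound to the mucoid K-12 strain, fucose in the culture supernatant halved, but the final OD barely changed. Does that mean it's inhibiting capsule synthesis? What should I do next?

It might be, but so far you've shown only that there's less measurable fucose in the supernatant. The similar final OD argues against gross toxicity, but the compound could also be keeping colanic acid attached to the cells or interfering with the assay. I'd work through it in this order.

1. Rule out interference first, as it takes an afternoon. Add compound to untreated supernatant and to fucose standards at your working concentration, with solvent-only and compound-only controls. If you use the cysteine and sulfuric acid assay, also read a blank without cysteine for each sample.
2. Measure total production. Split each culture and boil one half for 15 minutes before spinning to release attached polysaccharide. Spin the unboiled half at 15,000 g for 30 minutes and take only the clear top zone, since cells with anchored capsule can resist pelleting. Don't filter, as that can remove free polymer. Ethanol-precipitate or dialyse both supernatants and compare fucose per OD unit. A lower total supports reduced production, whereas an unchanged total points to reduced shedding.
3. Run a dose response with about six twofold dilutions, three independent cultures and matched solvent. Include growth curves and viable counts, because final OD can hide slower growth. Confirm the drop with a uronic acid assay. Reduced mucoidy on plates containing the compound won't settle it, because less shedding can look the same.
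4. If it holds up, test a cps-lacZ reporter in the same background, alongside an unrelated lacZ control, using unspun culture to avoid losing cells. A specific fall suggests an effect on regulation, most likely through Rcs. Unchanged or increased expression points downstream, to precursor supply, polymerisation or export.
5. Try a strain that's mucoid for a different reason, such as a lon mutant versus one with constitutively active RcsC. Activity in only one suggests that the compound acts on that particular trigger.

Start each experiment from a fresh, visibly mucoid colony, and plate out the cultures at the end without compound. Non-mucoid suppressors arise readily, and if your compound favours them, fucose could halve at the same OD without any inhibition at all.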